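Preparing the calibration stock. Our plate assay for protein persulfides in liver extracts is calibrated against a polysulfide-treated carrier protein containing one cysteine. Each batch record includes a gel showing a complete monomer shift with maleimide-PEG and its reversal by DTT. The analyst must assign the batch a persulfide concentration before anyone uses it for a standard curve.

Every treated lane in that record contains maleimide-PEG, which can turn sulfur-bridged dimers into reversibly labeled monomers.

1. Reserve some stock before labeling, because a wholly crosslinked batch can still shift completely.
2. Run it on SDS-PAGE without reductant or boiling, to preserve bridges.
3. Record dimer/(dimer + monomer) from the band intensities, since crosslinked subunits must not count as free persulfide.
4. Withhold batches containing appreciable dimer, as they could distort every curve.
5. Check monomeric batches for an 89 Da gain over reduced protein after iodoacetamide, because longer sulfur chains also shift.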